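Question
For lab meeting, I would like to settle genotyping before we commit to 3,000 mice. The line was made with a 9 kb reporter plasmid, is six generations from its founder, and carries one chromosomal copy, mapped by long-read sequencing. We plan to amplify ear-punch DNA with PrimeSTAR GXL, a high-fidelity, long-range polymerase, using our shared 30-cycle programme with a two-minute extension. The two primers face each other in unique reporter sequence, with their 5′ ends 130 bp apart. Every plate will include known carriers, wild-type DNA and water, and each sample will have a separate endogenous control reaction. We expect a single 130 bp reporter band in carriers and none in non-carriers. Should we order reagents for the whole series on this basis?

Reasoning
The odd feature is using a long-range enzyme and a two-minute extension for just 130 bp, so let's see whether that spare capacity has anything else to copy. Plasmid transgenes often integrate as tandem arrays. In that case, a forward primer in one copy could pair with a reverse primer in the next, giving a product of about 9 kb and perhaps a smear. But long-read sequencing shows one chromosomal copy here, so there is no neighbouring repeat to reach.

Could free circular plasmid provide a longer template? Ordinary injected plasmid should have been diluted away long before the sixth generation. An unlinked second insertion is similarly unconvincing, given both the mapping and the opportunities for segregation. Reporter silencing could change expression, but it would leave the DNA available for genotyping.

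The long extension might also let misprimed genomic products accumulate. However, the primers sit in unique sequence, thirty cycles is moderate, and a short, perfectly matched target should compete well. Wild-type DNA would expose any background on the first plate. Proofreading does not prevent amplification of a product this small, and 130 bp is distinguishable from typical primer dimers on a suitable agarose gel.

That leaves the routine ways of miscalling a mouse. A poor ear-punch extract could make a carrier look negative, but the endogenous reaction checks each extract, and the known carriers check the reporter mix. Running that control separately misses an occasional pipetting failure, though it also avoids competition between amplicons. Plasmid or amplicon contamination is a risk over 3,000 animals, and the water and wild-type wells are already there to reveal contaminated reagents. The assay will not separate hemizygotes from homozygotes, but you are only asking which mice carry the reporter.

None of these gives me a reason to alter the design, and I am confident you will see a single 130 bp band in carriers and none in non-carriers. Tell the lab meeting that genotyping is settled, and order the reagents for the whole series.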